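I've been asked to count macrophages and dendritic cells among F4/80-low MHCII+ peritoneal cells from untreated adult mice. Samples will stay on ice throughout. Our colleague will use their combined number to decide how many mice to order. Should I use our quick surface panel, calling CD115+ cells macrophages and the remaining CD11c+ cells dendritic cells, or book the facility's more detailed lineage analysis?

Losing CD115 from warm cells is the obvious worry, but mine will stay on ice.

What gives me pause is naming a lineage by one marker, since unrelated cells can share it and swell the count. Here, CD115+ CD11c+ cells include apparent dendritic cells as well as macrophages, and separating them takes intracellular RELMα. My quick panel will therefore put some cells in the wrong column.

For that to mislead anyone, though, the decision must depend on the separate columns. This one uses their sum. Every dendritic cell that I call a macrophage adds one to the first column and removes one from the second, leaving the total unchanged.

I'll use the surface panel. I'll gate live, lineage-negative, F4/80-low MHCII+ singlets, count those with CD115, CD11c or both, and hand over one combined number per mouse.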